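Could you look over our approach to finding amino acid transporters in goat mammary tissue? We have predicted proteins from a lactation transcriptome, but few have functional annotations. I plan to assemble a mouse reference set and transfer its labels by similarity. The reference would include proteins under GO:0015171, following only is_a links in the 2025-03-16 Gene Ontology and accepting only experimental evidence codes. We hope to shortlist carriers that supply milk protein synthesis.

Inspect the hierarchy before building the mouse set. Your filters assume that is_a links are always true, but that release makes glutamate-gated ion channels (GO:0004970) a subtype of amino acid transporter. These proteins respond to glutamate by conducting inorganic ions. Mouse receptors have excellent experimental support, so they would pass your filter and hand a false label to any goat counterparts.

Make a table of the root and its descendants, giving each definition and the mouse proteins annotated directly to it. For every occupied row, decide whether the definition entails carrying an amino acid across a membrane. Follow doubtful rows back to the link responsible, and delete the misplaced term along with all terms below it, starting with GO:0004970.

Next, select references by direct annotation to the remaining rows, retaining any protein with its own valid transport evidence. Avoid downloads that already include inherited terms. Before transferring labels, check that the Gria, Grik and Grin receptors are out and carriers such as Slc7a5 are in. Repeat the inspection if you update the ontology, because links change.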